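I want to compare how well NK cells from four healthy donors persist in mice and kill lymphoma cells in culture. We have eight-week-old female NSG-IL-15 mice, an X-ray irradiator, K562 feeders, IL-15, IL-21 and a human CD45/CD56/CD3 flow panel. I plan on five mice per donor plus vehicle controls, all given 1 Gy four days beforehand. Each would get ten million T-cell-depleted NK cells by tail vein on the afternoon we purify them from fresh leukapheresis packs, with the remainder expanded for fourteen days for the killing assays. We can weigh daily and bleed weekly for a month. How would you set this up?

Five mice per donor will take fifty million NK cells, which a full leukapheresis pack should supply with plenty left for expansion. Injecting them fresh also avoids the poor recovery that can follow thawing, and means that persistence will reflect cells that have never been exposed to feeders.

The main biological risk is that the human IL-15 in these mice also supports contaminating T cells, which could expand and cause graft-versus-host disease. After T-cell depletion, I think that is unlikely to matter within a month, and your CD3 staining and daily weights should reveal it. Irradiation can injure the gut and marrow of this radiosensitive strain, but 1 Gy is a modest dose, and the vehicle controls will show its effects. Because it precedes the injection, it cannot directly damage the NK cells. Small weekly bleeds should also be tolerated, although they describe persistence in the circulation and may miss cells that settle in the spleen or liver.

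In culture, surviving K562 cells could compete with the lymphoma targets, but feeders given the usual irradiation should be cleared well before day fourteen. The feeders and cytokines also activate NK cells, which may narrow differences between donors. That does not spoil a comparison made under identical conditions, though the killing results will describe expanded cells and need not rank the donors in the same order as persistence.

I would run it as you have planned. Randomise the mice among the four donors and vehicle, irradiate four days ahead, inject on the afternoon of purification, and follow human CD45-positive, CD56-positive, CD3-negative cells weekly. Expand the remainder for fourteen days and test every donor over the same effector-to-target ratios. The five mice will tell you how reproducibly each donor's cells persist, while your biological sample remains four donors.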